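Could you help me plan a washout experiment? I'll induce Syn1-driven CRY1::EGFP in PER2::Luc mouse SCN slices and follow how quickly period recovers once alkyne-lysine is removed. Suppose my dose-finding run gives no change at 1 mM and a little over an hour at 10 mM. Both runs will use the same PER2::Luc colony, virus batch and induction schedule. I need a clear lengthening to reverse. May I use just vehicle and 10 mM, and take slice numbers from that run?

Yes. Borrowed effect sizes become a problem when you change lines, as when a dose inactive in PER2::Luc lengthens period in pCry1-Luc. You are keeping the same line and virus batch, so your own calibration applies.

Calculate slice numbers from the dose-finding effect and its variability, allowing for ordinary losses. Randomise slices to vehicle or 10 mM, then record baseline, treatment and washout, with identical medium changes in both groups. Compare their period changes and report the result as the PER2::Luc response. Go ahead with the two groups.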